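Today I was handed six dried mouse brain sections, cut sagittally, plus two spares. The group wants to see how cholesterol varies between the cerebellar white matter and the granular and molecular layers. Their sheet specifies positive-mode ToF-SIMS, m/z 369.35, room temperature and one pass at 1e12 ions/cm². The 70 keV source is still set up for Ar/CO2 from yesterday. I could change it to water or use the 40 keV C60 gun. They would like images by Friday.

If I simply run what is set up, I could deliver a bright tree of white matter with almost nothing around it, and they might conclude that the grey layers lack cholesterol. Those layers do contain it. Ar/CO2 is appealing because it breaks fewer molecules, but that does not help me if each impact produces too few ions. For this peak and dose, I should get more from the harsher C60.

Can I just use C60, then? I cannot count on it. Some labs get their best tissue signal with it, while others hardly see grey matter, and the cause is unsettled. Two of my three target layers are grey, so I will change over to water first and keep C60 as the second candidate.

I need n = beam energy / (target energy per mass × mean constituent mass). Positive mode calls for 0.20 eV/u, so 70,000 / (0.20 × 18) puts me near 19,400 molecules.

Next I will use a spare. I will measure each beam's current, match the doses, and give water and C60 about five untouched areas apiece in cortex and another five in corpus callosum. Yield is counts / (dose × area). A 100 µm square is 1e-4 cm², so at this dose I divide its counts by 1e8. I will average by region and also look at one cerebellar fold with each beam. The rankings are thinly replicated, and water winning on a pure film would not tell me which wins here.

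I want signal in every layer before I touch the six real sections. If a layer is dark with C60 and visible with water, I will blame sensitivity or suppression. Since the group cares about relative amounts, water's apparently smaller matrix effects count in its favour. I will also ask for independent concentrations to check my callosum-to-cortex ratio.

If they later want m/z 385.35 in negative mode, I will use water retuned to 0.35 eV/u.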